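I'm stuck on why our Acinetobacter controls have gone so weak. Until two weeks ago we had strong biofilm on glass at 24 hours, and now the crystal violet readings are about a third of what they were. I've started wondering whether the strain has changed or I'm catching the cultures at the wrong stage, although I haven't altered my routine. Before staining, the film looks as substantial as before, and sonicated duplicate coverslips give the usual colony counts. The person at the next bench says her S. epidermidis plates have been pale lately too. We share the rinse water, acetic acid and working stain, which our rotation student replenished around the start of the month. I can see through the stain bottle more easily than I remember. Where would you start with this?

I'd start with the working stain, which was probably made too dilute when it was replenished. The bottle looks paler, the timing fits, and someone using a different organism has the same problem. Your normal films and colony counts argue strongly against a change in strain or growth stage, so leave the culture routine alone.

Make fresh crystal violet at your usual strength, typically 0.1%, which is 0.1 g in 100 mL of water, or borrow some from another lab. Avoid the shared concentrate for now. For a five-minute check, dilute the old and fresh stains 1:200 in water and read both at 590 nm. Then confirm by staining duplicate coverslips from one culture with each for 15 minutes, with sterile blanks and identical rinsing and elution.

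These are the possibilities, in order of likelihood:

- The stain is too weak, through a dilution slip or undissolved powder. Fresh stain will restore the readings, and you can simply replace the bottle.
- The acetic acid is too dilute to extract all the dye. The giveaway is a coverslip that stays purple after elution. Make it fresh at your usual concentration, commonly 30%, and allow 15 minutes with gentle rocking.
- The rinse bottle was refilled with the wrong liquid or contains detergent or alcohol. You would see good staining that washes out unusually quickly. Use fresh deionized water in a clean bottle.

If replacing all three doesn't help, check the reader's wavelength and read the same eluates on another instrument.

Ask the rotation student to walk you through the preparation, since treating an already diluted solution as the concentrate is an easy mistake. Put the recipe and date on the new bottle, and tell your neighbor. Flag every run since the refill and repeat the important ones, because weak stain can compress differences and a correction factor won't reliably rescue them. The colony counts from those runs are still usable.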